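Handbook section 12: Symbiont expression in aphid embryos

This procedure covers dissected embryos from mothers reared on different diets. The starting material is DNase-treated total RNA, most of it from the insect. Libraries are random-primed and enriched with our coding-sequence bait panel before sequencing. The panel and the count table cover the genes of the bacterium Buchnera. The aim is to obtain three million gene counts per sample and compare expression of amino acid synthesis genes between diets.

1. Confirm the target organism. When baits are used to recover a eukaryote from total RNA, residual rRNA can leave only about a quarter of its mapped reads countable, which favors poly(A) selection beforehand. Here the sole target is bacterial, so follow the standard workflow.

2. Capture directly from total RNA libraries. Oligo(dT) selection would discard most of the bacterial messages you want.

3. Match the panel to the counting annotation, because genes without baits are mostly lost. Screen baits against aphid and Buchnera rRNA, and omit genes overlapping rRNA to avoid false counts.

4. Divide the count goal by the product of the target-mapped and coding fractions, starting with 0.9 for coding. If half the reads map to Buchnera, order about 6.7 million, plus extra for duplicates.

5. Test the sample with the fewest symbionts, since capture results are not uniform across labs. Use a joint aphid and bacterial reference with multimappers retained, check the rRNA share, and update both fractions.

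6. Downsample the finished data. A plateau in detected genes supports the chosen depth.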